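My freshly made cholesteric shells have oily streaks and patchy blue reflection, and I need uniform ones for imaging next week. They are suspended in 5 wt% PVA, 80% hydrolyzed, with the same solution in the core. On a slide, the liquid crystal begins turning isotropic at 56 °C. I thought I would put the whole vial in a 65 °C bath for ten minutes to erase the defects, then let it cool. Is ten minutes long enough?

Keep that vial out of the bath. Shells protected by 80–89% hydrolyzed PVA at this concentration can look healthy while hot and then break within seconds as cholesteric order returns. Even surviving shells would disappoint you, because cooling leaves randomly oriented helices in a fan texture that is very slow to heal.

Anneal this batch in the cholesteric phase instead. Stay comfortably below 56 °C, say at 40 °C, since anchoring starts to shift in the last degree or two before clearing. Examine aliquots periodically until the reflection evens out.

Should a later experiment require melting, make new shells with 5 wt% of a 98% or 99+% hydrolyzed grade in both core and surrounding solution. Dissolve it at about 90–95 °C. These grades preserve the shells on cooling and largely or wholly suppress the anchoring shift. Merely buying longer chains at your current hydrolysis will not help.

This advice rests on qualitative evidence from a narrow range of mixtures, so count intact shells in a drop before and after any proposed heat treatment.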